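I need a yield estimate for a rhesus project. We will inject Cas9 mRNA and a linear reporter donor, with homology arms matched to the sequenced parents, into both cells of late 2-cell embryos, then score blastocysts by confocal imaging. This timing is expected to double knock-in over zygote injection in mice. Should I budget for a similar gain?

Mismatched arms are the usual fear in outbred animals, but matching them to the parents deals with that. The weak part of your forecast is a multiplier taken from another species. When the reason for a favourable window is unsettled, the same cell count gives no assurance of the same window.

In cynomolgus macaques, the order actually reverses: zygotes give the most positives, 2-cell embryos far fewer and 4-cell embryos the fewest, although they are nearest genome activation. The cause is unknown and the evidence limited. I suspect that rhesus embryos follow their close relatives, so your budget could promise a gain where there is a loss.

Plan around zygotes with two visible pronuclei, and adopt later injection only if it beats a concurrent zygote group. To raise yield, try the transient POLQ knockdown that helps in cynomolgus embryos: CasRx mRNA at 100 ng/µl with three or four rhesus-matched guides at 50 ng/µl each. Compare it with control guides over at least three split collections before budgeting for any gain.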